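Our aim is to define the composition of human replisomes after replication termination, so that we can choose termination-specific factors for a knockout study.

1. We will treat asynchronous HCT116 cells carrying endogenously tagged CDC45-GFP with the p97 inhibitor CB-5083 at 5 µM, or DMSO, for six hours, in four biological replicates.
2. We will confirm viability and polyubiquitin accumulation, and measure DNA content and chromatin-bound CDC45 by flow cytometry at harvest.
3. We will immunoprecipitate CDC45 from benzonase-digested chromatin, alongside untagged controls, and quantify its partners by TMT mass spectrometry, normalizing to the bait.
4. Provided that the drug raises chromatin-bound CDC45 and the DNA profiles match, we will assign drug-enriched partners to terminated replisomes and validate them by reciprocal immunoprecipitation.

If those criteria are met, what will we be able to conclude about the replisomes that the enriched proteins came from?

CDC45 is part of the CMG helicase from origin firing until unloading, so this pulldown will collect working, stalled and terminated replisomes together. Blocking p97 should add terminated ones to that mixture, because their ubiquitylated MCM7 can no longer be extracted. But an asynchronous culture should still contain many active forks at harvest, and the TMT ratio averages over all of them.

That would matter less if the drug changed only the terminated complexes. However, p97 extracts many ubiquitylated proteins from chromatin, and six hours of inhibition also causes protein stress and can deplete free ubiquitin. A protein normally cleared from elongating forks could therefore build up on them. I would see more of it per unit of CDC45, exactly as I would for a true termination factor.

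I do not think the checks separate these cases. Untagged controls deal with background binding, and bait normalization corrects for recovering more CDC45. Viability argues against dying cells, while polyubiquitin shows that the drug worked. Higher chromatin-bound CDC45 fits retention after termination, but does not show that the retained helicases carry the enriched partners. That leaves the DNA profiles, so what would they look like if the cells had simply stopped? The share in each phase reflects its relative duration, and a drug this broad could slow all phases at once. A nearly frozen culture would then match the control, while its stalled forks kept their CDC45 and gathered stress response proteins. Reciprocal immunoprecipitation would confirm those partners just as well as true termination factors.

I need to measure movement directly. I would label parallel cultures briefly with EdU before treatment, chase in inhibitor or DMSO, and compare how far the labelled cells have moved towards 4N after three and six hours. If treated cells fall behind while controls advance, I would drop this exposure as a way of defining terminated replisomes. If they keep pace, widespread stalling becomes unlikely, although hits would remain candidates because p97 substrates could still collect at working forks.

On the stated criteria alone, I could report greater association with CDC45 under p97 inhibition, but could not assign any partner to terminated replisomes.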